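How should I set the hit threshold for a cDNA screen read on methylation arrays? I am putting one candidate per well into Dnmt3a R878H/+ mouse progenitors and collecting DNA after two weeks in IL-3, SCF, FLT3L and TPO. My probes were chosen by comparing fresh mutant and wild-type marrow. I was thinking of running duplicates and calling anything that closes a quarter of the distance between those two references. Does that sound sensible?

With that cutoff, nearly every well could be a hit. Although R878H is dominant negative, heterozygous cells have enough DNMT3A activity to win back some methylation during expansion, apparently because the cytokines keep its expression high. You would expect a flat background from Dnmt3a-null cells, but yours should climb, whichever platform reads it.

Put several empty-vector wells on every plate and collect them with the candidates. Average their beta values over your chosen probes to get C. With W as the fresh wild-type average, rank wells by (candidate − C)/(W − C), and require hits to stand clear of the scatter among empty-vector wells.

Duplicates may also be too few. If background recovery takes up a fraction f of the original distance, replication must rise by around 1/(1 − f)² for the same endpoint and noise. A working guess for f is 0.25 to 0.5, so allow for fourfold. That range is not a measurement, and a two-week run of empty-vector wells will give you your own figure before you order the arrays.

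Retest hits alongside wild-type DNMT3A.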